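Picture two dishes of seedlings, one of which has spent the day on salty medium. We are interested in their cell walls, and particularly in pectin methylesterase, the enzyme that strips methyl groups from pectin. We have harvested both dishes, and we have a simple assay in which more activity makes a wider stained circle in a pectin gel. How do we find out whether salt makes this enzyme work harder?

Think about what you lose when you grind up a plant. The enzyme comes with you, but its ionic surroundings are replaced. Salt apparently speeds up the enzyme without adding more of it, so your two extracts can give matching circles. You have to supply the salt during the reaction. Extract with potassium chloride, leaving out sodium chloride, and load equal portions of each extract into a plain gel and one with 100 millimolar sodium chloride added. Wider circles there reveal activation. Does it happen in life? Check by probing both dishes' wall pectin with the antibody 2F4, looking for more de-esterification after salt.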